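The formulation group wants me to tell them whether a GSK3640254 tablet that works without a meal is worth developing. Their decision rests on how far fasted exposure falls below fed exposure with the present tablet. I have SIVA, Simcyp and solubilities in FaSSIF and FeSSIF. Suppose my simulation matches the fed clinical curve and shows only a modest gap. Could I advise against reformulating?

I couldn't yet, because that gap would be too small. Micelle partition coefficients from standard media overpredict this drug's fasted exposure even when the fed curve matches. Those media omit oleic acid, which cuts its fasted solubility by about half.

I need 24-hour, 37 °C solubilities with oleic acid and cholesterol present, at pH 6.5 fasted and about pH 5 fed. Fitting neutral and ionized coefficients to just those two values still won't capture how fed solubility varies with pH, but it predicts fasted exposure better. I'll base my advice on that rerun.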